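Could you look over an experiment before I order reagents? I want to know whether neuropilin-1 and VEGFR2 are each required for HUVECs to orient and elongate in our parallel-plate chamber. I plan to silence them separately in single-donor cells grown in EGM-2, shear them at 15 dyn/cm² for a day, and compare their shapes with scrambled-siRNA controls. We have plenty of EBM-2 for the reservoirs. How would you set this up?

Most people would fill the reservoirs with EBM-2, since it is the base of their growth medium. That would make VEGFR2 look unnecessary. Its knockdown leaves orientation and elongation intact in low-serum EBM-2, yet suppresses both in M199, even with the same serum and no growth supplements. The cause within the medium has not been identified. You can't assume neuropilin-1 follows the same pattern, so order M199 and test both targets in both bases.

1. Prepare scrambled, VEGFR2, neuropilin-1 and Tie-2 siRNA groups from your one donor. Tie-2 is your positive control, as silencing it impairs both responses in either base.
2. Plate 100,000 cells/cm² on fibronectin and culture for 48 hours in EGM-2.
3. Make up EBM-2 and M199 with 2% fetal bovine serum and 1% penicillin/streptomycin apiece. Assign chambers from every group to each, and change over four hours ahead of flow.
4. Apply 15 dyn/cm² for 24 hours throughout. Keep this equal, because shear magnitude can also alter a knockdown's effect.
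5. Check depletion and monolayer integrity separately for each base. A little detachment in the Tie-2 group is expected in low-serum M199.
6. Stain VE-cadherin, fit an ellipse to each outline, and record its angle and elongation. Collect more than 500 cells over five or more fields per channel.
7. Calculate each knockdown's effect against the scrambled control in the same base, then test whether the two effects differ.

If neuropilin-1 silencing does nothing in either, confine that statement to these media and this shear, remembering that leftover protein could still be working. Whenever the two bases agree, you can continue in either. If they disagree, call the effect medium-dependent and pursue it where it shows. Plan on M199 for the rest of your VEGFR2 work.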